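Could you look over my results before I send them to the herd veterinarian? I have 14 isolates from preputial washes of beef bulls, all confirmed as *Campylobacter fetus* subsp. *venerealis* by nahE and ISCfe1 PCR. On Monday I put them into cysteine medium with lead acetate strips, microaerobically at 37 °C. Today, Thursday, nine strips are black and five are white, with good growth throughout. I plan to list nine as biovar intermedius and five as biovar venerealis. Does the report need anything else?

Keep those five tubes incubating and list their biovar as pending. About a fifth of intermedius isolates have yet to blacken a strip at 72 hours, even when they grow well, so today's white strips do not establish biovar venerealis.

Read them again on Saturday, day five, when most slow H₂S producers will have shown themselves. Blackening means intermedius, provided an uninoculated control stays clean. Test any remaining negatives by L-cysteine transporter PCR, where 714 bp indicates intermedius and 310 bp indicates venerealis. Tell the veterinarian about the infection today.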